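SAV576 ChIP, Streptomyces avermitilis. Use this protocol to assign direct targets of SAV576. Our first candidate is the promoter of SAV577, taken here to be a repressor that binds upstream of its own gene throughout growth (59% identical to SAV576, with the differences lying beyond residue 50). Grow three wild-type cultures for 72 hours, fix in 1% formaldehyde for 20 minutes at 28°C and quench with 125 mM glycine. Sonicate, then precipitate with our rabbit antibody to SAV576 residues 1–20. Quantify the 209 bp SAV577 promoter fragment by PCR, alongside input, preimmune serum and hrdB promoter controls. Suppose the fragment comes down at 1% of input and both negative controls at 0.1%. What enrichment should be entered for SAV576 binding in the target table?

What my PCR measures is promoter DNA crosslinked to anything the antibody captures. The antibody recognises residues 1–20 of SAV576, and the differences from SAV577 lie beyond residue 50, so both proteins carry the same epitope. I should expect it to precipitate both.

Could SAV577 supply enough signal to matter? It is taken to occupy this very promoter throughout growth, so it should be there at 72 hours, and a bound repressor could easily account for the whole 1% recovery. If SAV576 never bound here, I could still see 1% for the fragment and 0.1% for both controls. Preimmune serum measures nonspecific precipitation, and hrdB measures recovery of unrelated DNA, so neither distinguishes the two proteins. Their shared N-terminal sequence makes binding by SAV576 plausible, but doesn't demonstrate it.

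I would enter no SAV576-specific enrichment, and annotate the row as "tenfold over background with an antibody expected to recognise both SAV576 and SAV577; SAV576 binding unresolved." To assign the target, I would repeat the ChIP with functional, tagged SAV576 at its native locus or an antibody against a divergent region, confirming that the signal disappears in the untagged strain or SAV576 deletion, respectively.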